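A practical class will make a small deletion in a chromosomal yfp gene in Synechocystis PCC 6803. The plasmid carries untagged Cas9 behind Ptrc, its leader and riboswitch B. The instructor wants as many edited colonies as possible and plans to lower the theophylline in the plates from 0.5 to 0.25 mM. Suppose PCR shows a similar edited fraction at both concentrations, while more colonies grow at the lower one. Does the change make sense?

Begin with what produces a useful colony. A plated cell must survive, and its descendants must carry the deletion in place of the wild-type allele. Thus:

Edited colonies = cells plated × fraction surviving × fraction of survivors fully edited.

Turning Cas9 down is costly when it sacrifices the last term. In Synechocystis, that happens when a degradation tag weakens Cas9 and the job is hard, such as editing three sites together, probably because too little enzyme remains after induction. Tagged Cas9 also benefits from 0.5 mM theophylline on a small deletion.

This class is using untagged Cas9 for one small deletion, and PCR gives a similar edited fraction at either concentration. For equal numbers plated, the first and last terms therefore roughly cancel when the two doses are compared. Only survival remains, and it favors 0.25 mM. The extra killing at 0.5 mM buys nothing.

Select transformants without inducer, plate fresh colonies directly on theophylline, and check green, unbleached colonies by PCR after 10–14 days. Pour the class plates at 0.25 mM as planned.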